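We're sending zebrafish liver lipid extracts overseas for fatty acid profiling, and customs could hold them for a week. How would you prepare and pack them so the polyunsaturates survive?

I'd ship them in solvent with antioxidant, under argon or nitrogen, on dry ice. Oxygen is the main threat, and dried films oxidise readily if air gets in.

Dissolve each extract in 0.5 to 1 mL of 2:1 chloroform:methanol containing 0.01% BHT, with no aqueous phase carried over. Tell the receiving lab about the BHT, as it can overlap with shorter methyl esters. Use small amber glass vials with PTFE-lined screw caps, flush gently with gas, and cap immediately. Mark the liquid level to reveal leaks and store at minus 80 until collection.

Pack the vials upright with absorbent in a sealed secondary container, inside a thick insulated box that can vent. Allow roughly 2 to 3 kg of dry ice a day for ten days, or preferably book a courier that replenishes it in customs. Both solvent and dry ice fall under dangerous goods rules, so involve your shipping office. Have the recipient confirm import requirements for fish-derived material, and dispatch on a Monday.

If solvent is refused, dry the extracts under nitrogen with BHT and seal them under argon, ideally in ampoules, which also give the best protection if the ice runs out.

Keep half of every extract at home, and include a pooled sample you can compare with its retained twin. Falling DHA relative to palmitate will reveal damage.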